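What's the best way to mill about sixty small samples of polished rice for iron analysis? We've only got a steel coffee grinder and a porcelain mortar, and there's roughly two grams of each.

Use the porcelain mortar. Polished rice contains only about 2 to 5 mg/kg iron, so even slight steel wear matters.

- Soak the mortar and pestle in dilute hydrochloric or nitric acid, rinse with deionised water, dry, then grind and discard some spare rice.
- Dry samples overnight at 60 °C and crack them inside folded clean plastic bags, so the grains don't jump out.
- Grind for a few minutes each, rinsing and drying between samples.
- Check for contamination by comparing ground and whole portions of one batch, and include digestion blanks and a reference rice flour.

Ask the analytical lab first, though, because you may not need to mill. Whole grains digest well after soaking overnight in nitric acid, using duplicate 0.3 to 0.5 g portions.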